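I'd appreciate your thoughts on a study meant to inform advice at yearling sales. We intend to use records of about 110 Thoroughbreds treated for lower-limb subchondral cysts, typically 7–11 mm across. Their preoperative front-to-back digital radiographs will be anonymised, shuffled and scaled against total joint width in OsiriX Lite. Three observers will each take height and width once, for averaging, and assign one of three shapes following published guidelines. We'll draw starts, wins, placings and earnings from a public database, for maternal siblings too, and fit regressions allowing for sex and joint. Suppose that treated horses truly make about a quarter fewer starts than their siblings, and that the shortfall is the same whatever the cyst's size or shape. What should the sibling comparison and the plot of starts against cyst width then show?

Cyst margins can be indistinct, so the first thing I would weigh is whether the readers could shape your result. If each errs by roughly a millimetre, averaging three brings the independent error to about 0.6 mm, modest against a 7–11 mm spread. A reader who always measures generously shifts every horse alike. Random error and disputed shapes could soften a real relationship, but under your supposition there is none to soften. To create one, the errors would have to track later racing careers, which is implausible with anonymised, shuffled preoperative images. The overall sibling comparison doesn't use these measurements at all.

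A raw plot could also tilt if cyst width differed by sex or joint and those groups raced different amounts. That requires both associations to be substantial, and your regressions already allow for both factors, so I would not expect a misleading adjusted slope.

You should therefore see treated horses making about 0.75 times as many starts as their maternal siblings, for example 15 against 20. The plot of starts against width should be a broad, roughly horizontal cloud, with its fitted line about a quarter below the sibling average at both small and large widths, and with the three shapes overlapping. Starts vary widely, so with 110 horses the estimated shortfall could easily land roughly ten percentage points either side of the truth, and the slope will be near zero without being exactly zero.

Those two findings are consistent, since the siblings reveal the shortfall and the plot asks only whether it varies with size. Your advice would be that treated horses make fewer starts on average, but that size and shape don't help to choose among them within the range studied. That advice would not automatically extend to untreated cysts found incidentally at sales.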